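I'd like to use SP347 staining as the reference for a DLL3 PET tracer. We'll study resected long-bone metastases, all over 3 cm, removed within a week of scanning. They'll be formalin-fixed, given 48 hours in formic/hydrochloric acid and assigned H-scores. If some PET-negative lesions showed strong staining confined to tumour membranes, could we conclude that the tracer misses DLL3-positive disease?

Lesions this large make scanner resolution an unlikely explanation.

Your reference, however, is read after severe processing, whereas the method on trial sees untouched tissue. Processing can introduce signal as well as destroy it, and any error in a reference gets charged to the other method. Here, decalcification could make a correct negative scan look like a tracer failure.

You couldn't draw that conclusion. One to two days in formic/hydrochloric acid can turn DLL3-negative cells membrane-positive with SP347, while weakening true granular cytoplasmic staining. The evidence is sparse and the cause unknown, but a high H-score offers no reassurance, since it ignores localisation.

Record the compartments separately, and classify membranous-only lesions as indeterminate, counting them neither for nor against the tracer. At each resection, set aside soft tumour for 24 hours in neutral buffered formalin with no decalcification. Use that as your reference, and count a miss only when it stains and the scan is negative.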